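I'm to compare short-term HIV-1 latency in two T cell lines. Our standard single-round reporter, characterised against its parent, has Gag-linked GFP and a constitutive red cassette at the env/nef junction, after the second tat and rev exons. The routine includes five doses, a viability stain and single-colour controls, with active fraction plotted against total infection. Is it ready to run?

Dying cells could pass for silent ones, but the viability stain deals with that.

I'm more interested in the marker displacing viral sequence, because an edit aimed at one function can take out another that shares the space. A promoter cassette can starve a reporter of Tat and Rev, manufacturing latency. Labs report this inconsistently, which is why an unfamiliar construct needs its tat/rev RNA checked against its parent.

That problem, though, comes from a cassette inside the tat/rev intron. Ours lies beyond both second exons, which is the recommended position even at the price of Nef. The latent fraction will still shrink with increasing inoculum, but our usual plot already allows for that.

I'll run it as written, divide double-positive cells by all red cells, and compare the lines where their total infection overlaps.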